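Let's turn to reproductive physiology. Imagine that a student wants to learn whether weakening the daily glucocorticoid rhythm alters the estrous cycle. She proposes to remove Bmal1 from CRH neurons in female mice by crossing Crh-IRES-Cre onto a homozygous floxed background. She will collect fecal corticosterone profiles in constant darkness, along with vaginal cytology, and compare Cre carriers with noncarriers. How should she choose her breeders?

She should let staining choose them, because carrying Cre doesn't guarantee deletion. In floxed males, one copy leaves BMAL1 in paraventricular CRH neurons, whereas two remove it and dampen corticosterone rhythms in darkness. That isn't established for females, and results vary between labs.

So she co-stains CRH and BMAL1 in her own floxed females with zero, one and two copies, at a matched circadian time. If one suffices, she breeds heterozygotes. If only two work, she breeds homozygotes, plus homozygous Cre-only females to reveal effects of the knock-in itself. If neither works, or those controls are abnormal, she switches deletion strategy.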